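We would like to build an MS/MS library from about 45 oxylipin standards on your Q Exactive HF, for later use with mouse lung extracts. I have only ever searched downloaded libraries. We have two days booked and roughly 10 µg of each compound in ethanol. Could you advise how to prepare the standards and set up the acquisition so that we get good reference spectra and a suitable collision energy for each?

I'd run mixtures by LC, which also gives you retention times. Make 10 µg/mL ethanol stocks and store them under argon at −80 °C. Prepare about six pools at 100 ng/mL in 50% methanol, keeping isomers in separate pools, and inject 5 µL on your lung gradient.

Use scheduled negative mode PRM at 30,000 resolution, with 1.2 m/z isolation, AGC 2e5 and 100 ms maximum fill. Acquire NCE 15, 20, 22, 25, 30, 40 and 50 separately, since stepping merges the spectra. Oxylipin spectra on the HF often barely change below about NCE 18, so one setting there is usually enough. At 20 minutes per run, the series takes 14 hours, leaving day two for repeats and a spiked lung extract.

Average scans across each peak and subtract background. Keep every energy in the library, but for samples choose the one giving the strongest isomer-specific fragment, ignoring water and CO2 losses.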